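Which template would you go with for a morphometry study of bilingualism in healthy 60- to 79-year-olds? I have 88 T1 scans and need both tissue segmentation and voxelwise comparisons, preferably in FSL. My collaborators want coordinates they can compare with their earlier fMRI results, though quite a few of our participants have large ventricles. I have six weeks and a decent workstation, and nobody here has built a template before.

I'd use a study-specific gray matter template built with FSL-VBM. It will fit older brains better than the young adult MNI152, but it stays aligned to MNI space, so your collaborators get comparable coordinates. Building it is automated, and the processing should take a day or two.

Run fslvbm_1_bet with -b, or -N if the scans include much neck, and check every extraction. In template_list, put equal numbers of bilinguals and monolinguals so that registration favors neither group, and keep people with large ventricles represented. Then run fslvbm_2_template -n, which segments the scans and builds the template, followed by fslvbm_3_proc, which registers, modulates and smooths all 88. Prepare your design files before that step, with rows in the same order as the images.

Keep FSL-VBM's default of running FAST without tissue priors. MNI priors can bias FAST even when used only for initialization, and averaging won't remove a shared bias. Age-matched priors may improve the gray matter maps, but they're optional, and you'd need manual labels to confirm a gain at these ages. To try them, average the warped, prior-free maps for each tissue by decade, then resegment everyone with those priors (-A, with the transform in -a), adding -P to keep them active throughout.

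I'd choose a smoothing sigma of 3 mm (about 7 mm FWHM) and run randomise with TFCE and 5,000 permutations, adjusting for age, sex, education and head size. FAST's partial volume maps give you tissue volumes, and the SIENAX scaling factor serves for head size.

Try five or six scans first, including those with the largest ventricles. Look for poor alignment around the caudate and for white matter lesions labeled as gray matter. If lesions are substantial, mask them and run lesion_filling before segmenting. Allow a week for this pilot and two for the full run and checks, leaving three for statistics and reruns.

If the ventricles still align badly, CAT12 with geodesic shooting is the easiest alternative, provided you can work outside FSL. ANTs also handles large deformations well, but takes longer to learn and run.

Ask your collaborators now which space they used, since Talairach coordinates would need converting. Overlay your template on theirs too, and if structures near the ventricles are visibly offset, register the templates nonlinearly and transform your peaks before comparing them.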